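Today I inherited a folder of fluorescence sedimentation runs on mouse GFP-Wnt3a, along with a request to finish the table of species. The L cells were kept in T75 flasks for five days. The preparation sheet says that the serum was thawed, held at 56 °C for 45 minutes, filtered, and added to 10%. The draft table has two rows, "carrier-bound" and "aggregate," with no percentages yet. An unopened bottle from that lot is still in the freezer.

Those 45 minutes at 56 °C are what matter on this sheet. Heated serum is less able to form the Wnt3a–afamin complex, probably because the carrier is damaged. I expect the old runs to show a depressed 7 S peak and a majority of high-molecular-weight (HMW) Wnt3a. Simply filling in the table would pass off an effect of serum handling as a property of the protein.

First, I will use the spare bottle for parallel cultures with unheated serum, serum heated as on the sheet, and heated serum with purified afamin. I have no reliable figure for this lot and heating time, so these cultures must supply it. I will add afamin-depleted and nonexpressing controls.

Second, I will collect in low-fluorescence medium and centrifuge at 20 °C and 42,000 rpm, avoiding detergent and concentrators because they can alter the assemblies.

Third, I will fit c(s) and standardize it with s20,w = s × (η/ηw) × (1 − v̄ρw)/(1 − v̄ρ). I need measured viscosity η and density ρ, the partial specific volume v̄, and the values for water at 20 °C, marked w.

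Fourth, I will divide the distribution into albumin-associated background (4.2 S, shared with the nonexpressing control), afamin complex (7.0 S), and HMW material (the probable trimer at 9.6 S and everything larger). I anticipate almost no monomer. The table gets area fractions, with no masses for the larger peaks, since dilution shifts them. Depletion should lower the 7 S fraction, and supplementation should bring it back after heating. Even the unheated culture should be about half HMW.

Finally, I will replace the label "aggregate," because this material appears to be functional and dissociable. My checks will be reporter output per background-subtracted GFP fluorescence and co-culture with cells secreting Wnt-binding proteins. The Frizzled8 cysteine-rich domain should draw signal to about 6.0 S, and sFRP2, less efficiently, to about 5.4 S.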